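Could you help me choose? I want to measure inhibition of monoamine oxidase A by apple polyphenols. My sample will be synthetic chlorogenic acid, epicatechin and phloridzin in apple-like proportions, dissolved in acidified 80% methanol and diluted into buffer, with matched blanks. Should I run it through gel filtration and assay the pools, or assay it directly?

Assigning a sample's entire effect to one class of compound overstates that class if anything else contributes. Prussian Blue nanoparticles offer an example: their fading on transfer from water to neutral buffer gets counted as decomposition, though part is a reversible response to pH.

For your result to err that way, the sample would need an unacknowledged inhibitor. Extracts of apple flesh have one, since they carry thaumatin-like protein, visible near 33 kDa on a gel, and that fraction inhibits your enzyme. But the protein comes from the fruit, and no fruit goes into a synthetic blend.

Assay it directly. A column would only dilute your compounds and might alter their proportions. Run a dilution series against your blanks, and report the potency of that defined mixture.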